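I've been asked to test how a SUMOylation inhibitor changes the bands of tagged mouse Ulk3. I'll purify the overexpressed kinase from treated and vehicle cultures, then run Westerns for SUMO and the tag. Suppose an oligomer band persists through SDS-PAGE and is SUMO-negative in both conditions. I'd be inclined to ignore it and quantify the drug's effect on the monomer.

The oligomer's survival in SDS is what matters. Such Ulk3 oligomers hide their SUMO, so two blank bands could conceal a drug effect.

I'll gel-isolate each culture's oligomer, excluding existing monomers, and dissociate it by prolonged incubation in 2× SDS loading buffer. The conditions for fly Fused, −18°C for 4 to 8 days, are my starting point. With equal intact and incubated aliquots side by side, the tag must show oligomer and monomer respectively. Then I'll compare drug with vehicle using SUMO per tag in the released monomers.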